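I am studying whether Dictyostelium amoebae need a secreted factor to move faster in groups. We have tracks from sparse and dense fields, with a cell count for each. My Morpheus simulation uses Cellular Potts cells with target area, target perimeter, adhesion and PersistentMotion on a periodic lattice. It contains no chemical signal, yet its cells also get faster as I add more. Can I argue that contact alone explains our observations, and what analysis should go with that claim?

Rerun the entire density series with ConnectivityConstraint added and nothing else altered. Your shape penalties allow an amoeba to separate into patches, which propulsion can carry through other amoebae. The centroid then travels briskly where a whole cell would be blocked. Preventing this can turn a rising speed curve into a falling one, so your claim depends on the outcome.

Then complete the analysis as follows.

1. View both versions with each amoeba individually coloured, since tracks conceal interpenetration. Count connected patches per cell, joining those that meet across the lattice edge, and plot the share of split cells against density.
2. Check a solitary constrained amoeba against your sparse recordings. The constraint rejects some moves, so motility may need recalibrating. Repeat the comparison over reasonable propulsion strengths and contact energies, because the range in which this artefact matters is not established.
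3. Discard the speed-up as an artefact if it goes when the splitting goes. If whole cells retain it, remove adhesion and the other ingredients singly to locate its source.
4. Simulate the densities you counted, drop the equilibration period, and measure displacement over about 50 Monte Carlo steps to suppress lattice jitter.
5. From the unit movement direction e, calculate C(τ) = ⟨e(t)·e(t+τ)⟩. Fit φ·exp(−τ/τp) without lag zero and inspect the fit. Both speed and the persistence time τp should follow the experimental trends. Be wary if only speed climbs.
6. Compare clustering and neighbour alignment, giving little weight to local streams, which unsuccessful models also produce.

If intact cells fail to match, use your microscopy to choose additions. Pseudopods that pull the cell and adhere at their tips are one candidate, though support is qualitative and limited to one cell line. Even a good match would show only that contact could suffice. Excluding a secreted factor requires bench experiments.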